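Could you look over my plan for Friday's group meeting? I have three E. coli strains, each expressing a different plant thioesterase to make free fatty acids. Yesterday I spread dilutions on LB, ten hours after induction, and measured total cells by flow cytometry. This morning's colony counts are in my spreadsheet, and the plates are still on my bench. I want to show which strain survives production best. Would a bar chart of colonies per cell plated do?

Keep those plates and postpone the ranking. Product-stressed cells can keep forming new colonies for about five days, and similar strains can have very different delays. Today's counts therefore mix recovery speed with survival, and your apparent loser could be much the most viable.

Mark today's colonies, keep the plates at room temperature without letting them dry, and mark newcomers daily. Allow at least five days, though that figure rests on little evidence. Finish when every strain has gone two consecutive days without additions, then chart final colonies per cell plated.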